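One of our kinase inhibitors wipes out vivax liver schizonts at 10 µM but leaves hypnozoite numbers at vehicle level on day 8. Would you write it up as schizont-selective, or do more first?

I'd do one more round first. Schizont selectivity is the likeliest answer, and it's how PI4K inhibitors behave when dosed on established infections. But one concentration read on day 8 only supports "cleared schizonts without reducing hypnozoite numbers at 10 µM", because dying hypnozoites can remain countable for days.

1. Start with the images you have. Compare the size distribution and UIS4 staining of small forms with vehicle, since stunted schizonts can fall into the hypnozoite gate and hide a real loss. Confirm that your positive control cleared hypnozoites in that run, and check hepatocyte counts too. If nuclei are down about 20% or more, judge the compound at lower doses, since damaged hepatocytes can fail to clear dying hypnozoites.

2. Repeat with a later endpoint, which is the experiment that matters most. Dose on days 5 to 7, wash out, and fix parallel plates on days 8 and 12. If hypnozoites fall relative to vehicle only on day 12, you have a slow killer and a more interesting paper.

3. Run it as an eight-point, threefold dilution from about 30 µM, solubility permitting, scoring both forms and host nuclei. Include nigericin as the killing control and a PI4K inhibitor as the schizont-selective comparator. You can then put a lower bound on the selectivity using the top nontoxic dose, ideally in two or three isolates.

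4. Add an arm dosed from infection through day 2, if sporozoites allow. Some compounds kill developing hypnozoites but spare established ones, which would give yours prophylactic potential.

If hypnozoite counts and appearance still match vehicle on day 12, with schizonts cleared well below toxic concentrations, write it up as schizont-selective under that dosing schedule. To claim that the survivors are viable, you'd need to show reactivation after washout, which takes cultures lasting about three weeks. Avoid attributing the effect to a parasite kinase without target evidence, as a host kinase could be responsible.

If you can't get more sporozoites, the result is still worth reporting with the narrower wording, stating the dosing window and that delayed killing wasn't tested.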